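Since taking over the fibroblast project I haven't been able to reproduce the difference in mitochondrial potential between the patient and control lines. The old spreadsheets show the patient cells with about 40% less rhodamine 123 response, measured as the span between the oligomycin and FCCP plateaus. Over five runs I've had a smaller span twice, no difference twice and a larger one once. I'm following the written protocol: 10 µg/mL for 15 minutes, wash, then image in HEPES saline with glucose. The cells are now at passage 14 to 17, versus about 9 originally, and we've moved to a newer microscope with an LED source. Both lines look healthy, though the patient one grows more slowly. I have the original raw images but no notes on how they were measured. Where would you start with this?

I'd start by reanalysing the original images and your five runs in exactly the same way, blinded if possible. It costs no cells and tells you whether the analysis or the experiment changed. Subtract background, use whole-cell regions and fixed plateau windows, and calculate the span both raw and divided by baseline. If the old 40% disappears, try to recreate the spreadsheet values to find which choice produced it.

If it survives, work through these in order:

1. Passage is the strongest suspect. Slow-growing patient cultures can be overtaken by their healthier cells, mtDNA heteroplasmy can drift if that is the defect, and controls age too. Thaw the earliest vials of both lines and compare them with your current cultures at matched confluence. Test for mycoplasma as well.
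2. Loading may vary between dishes, which could explain the changing direction. The quench response is nonlinear and depends on dye uptake and mitochondrial content. Fix the loading temperature and the time from wash to imaging, and alternate which line goes first. FCCP should give a clear rise in whole-cell fluorescence.
3. The new microscope may be bleaching the dye or clipping the FCCP peak. Record a full-length vehicle trace, reduce the light if it drifts more than an unexposed field, and check for saturated pixels.
4. The plateaus may be incomplete. Make fresh drugs, use about 1 to 2 µM oligomycin, and titrate FCCP over roughly 0.5 to 4 µM.

Then compare early and late passages of both lines on at least three days, treating each day as a replicate. A difference only in early cells points to culture drift, so bank those and set a passage limit.

If it remains inconsistent, remeasure the span in nuclear regions that mitochondria never enter, if your images resolve them, since these track cytosolic dye. In insulinoma cells, oligomycin can dim the mitochondria themselves and lower the whole-cell plateau without hyperpolarization, though this may not apply to fibroblasts. You can also try 10 to 20 nM TMRM kept in the bath, or respirometry. Check how many independent runs supported the original result, too, since it may have been less secure than it looks.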